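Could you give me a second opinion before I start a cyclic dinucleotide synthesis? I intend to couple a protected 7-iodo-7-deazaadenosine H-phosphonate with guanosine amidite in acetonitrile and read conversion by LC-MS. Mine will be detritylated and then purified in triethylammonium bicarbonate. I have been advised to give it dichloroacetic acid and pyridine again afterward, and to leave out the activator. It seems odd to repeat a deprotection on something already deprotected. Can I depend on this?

Yes. For this compound, the treatment improves solubility in acetonitrile and delivers usable coupling without added activator. Your first exposure to acid stops counting once you purify in triethylammonium bicarbonate. The salt from that column couples poorly, and raising the pyridinium trifluoroacetate charge or trying ethylthiotetrazole will just cost you more material.

For each millimole, use 12 mL of dichloromethane, 10 mmol of water and about 9 mmol of dichloroacetic acid, delivered at 6% in dichloromethane. Give it 10 minutes of stirring, then add about 18 mmol of pyridine. Remove the volatiles and chase three times with anhydrous acetonitrile.

Don't wash what remains, since the pyridinium dichloroacetate in it is probably your activator. Get it fully into dry acetonitrile at around 0.4 M, then add 1.3 mmol of amidite in enough dry acetonitrile to bring the H-phosphonate to around 0.1 M. After 10 minutes at room temperature, oxidize with 3 mmol of tert-butyl hydroperoxide for half an hour and resume your normal route.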